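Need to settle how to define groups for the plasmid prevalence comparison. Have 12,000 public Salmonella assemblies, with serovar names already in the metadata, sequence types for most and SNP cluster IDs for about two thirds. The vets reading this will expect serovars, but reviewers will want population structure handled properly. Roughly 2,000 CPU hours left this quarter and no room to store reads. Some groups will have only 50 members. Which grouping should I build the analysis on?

Build it on sequence types merged into eBurst groups, and present the results under serovar names. These groups usually correspond closely to serovars while separating the unrelated lineages within names such as Newport, so both audiences get what they need from assemblies alone.

1. Rerun seven-gene MLST on everything for consistency, linking types that share six of seven alleles. This takes seconds per genome.

2. Confirm serovars with SISTR, because submitted names contain errors and synonyms, and computed ones don't always reproduce. Check its antigen call too, since related serovars can share a cgMLST label and sequence type. If a block of genomes conflicts, check a tree of the disputed antigen gene and the clustering below before renaming it. Allow a few hundred CPU hours, but time 100 genomes first, including plasmid detection, before committing your budget.

3. Use SNP clusters to control for repeated sampling. They're too fine for the main grouping, and dropping the third without IDs would bias the set. Those genomes may be true singletons or simply never processed, so cluster SISTR's cgMLST profiles for all 12,000, choosing a threshold that roughly reproduces the known SNP clusters.

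4. Fit a logistic mixed model for plasmid carriage, with lineage and cluster as random effects, adjusting for host, region and year. As a sensitivity check, repeat the comparison with one genome per cluster.

5. Report each serovar with its genome count, cluster count, prevalence and confidence interval, splitting it by lineage where needed. Show important types separately, such as ST34 within the Typhimurium group.

Groups of 50 are usable, with a 95% interval of up to about 14 percentage points either way if the genomes are independent. Fifty from three outbreaks tell you much less, so I'd treat groups with fewer than about 20 clusters as descriptive.

Plain serovars with cluster adjustment would do for a mainly descriptive paper. A phylogenetic model is better if you want to claim repeated plasmid gain or loss, but restrict it to representatives of the relevant lineages to stay within budget.

Fix the groups before looking at the plasmid results, and avoid defining them by whole-genome Mash distances, since plasmid content would then influence the grouping itself.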